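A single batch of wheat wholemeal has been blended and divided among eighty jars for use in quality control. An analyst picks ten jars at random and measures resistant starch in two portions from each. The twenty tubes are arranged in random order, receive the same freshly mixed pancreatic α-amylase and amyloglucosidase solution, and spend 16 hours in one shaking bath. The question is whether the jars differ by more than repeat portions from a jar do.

Begin by writing each reading as a sum:

reading = batch mean + enzyme-lot shift + jar effect + portion error.

The second term matters when wholemeals are digested with different α-amylase lots. It can double a result that kit controls and purified starch would give no reason to doubt. Because it depends on the flour, it can also alter ratios between wheats assayed together.

Here, one solution digested one flour. The term is common to every tube and drops out of deviations from the mean, leaving the standard one-way analysis of variance.

Subtracting the duplicates within a jar removes the jar effect. Their difference, d, has twice the portion variance, so the within-jar mean square is W = Σd²/20.

Each jar mean carries the jar variance plus half the portion variance. The between-jar mean square is B = 2 × the sample variance of the ten means, and the jar variance is therefore estimated by (B − W)/2, taken as zero if negative.

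Compare B/W with the F distribution on 9 and 10 degrees of freedom. A value above 3.02 indicates jar differences at the 5% level.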